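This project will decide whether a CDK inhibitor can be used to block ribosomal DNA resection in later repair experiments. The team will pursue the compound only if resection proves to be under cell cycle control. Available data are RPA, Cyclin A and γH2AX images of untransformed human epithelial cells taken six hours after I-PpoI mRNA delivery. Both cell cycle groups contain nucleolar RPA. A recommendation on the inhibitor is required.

Such images arise from two overlapping responses. S/G2 cells resect during the first two hours, and G1 cells follow from around the fourth, perhaps because cutting continues. Shared staining at six hours therefore gives no grounds for dropping the inhibitor.

We will defer the decision until we have samples from 0, 1, 2, 4 and 6 hours. The outcome will be the percentage of damaged cells in each group with internal or peripheral nucleolar RPA above an inactive-nuclease threshold. Validation will require comparable early γH2AX, sensitivity to CtIP depletion, and RPA2 Ser4/Ser8 phosphorylation.

Because timing is known from only two cell lines, the deciding sample will be the earliest with clear damage in both groups and detectable S/G2 RPA, provisionally two hours. An S/G2 excess there will justify testing the compound, even if the groups later converge.

We will then compare inhibitor and vehicle at that same time within Cyclin A-positive cells. Late G1 signal will be analyzed separately, since blocking prompt resection would not establish that the delayed response is blocked.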